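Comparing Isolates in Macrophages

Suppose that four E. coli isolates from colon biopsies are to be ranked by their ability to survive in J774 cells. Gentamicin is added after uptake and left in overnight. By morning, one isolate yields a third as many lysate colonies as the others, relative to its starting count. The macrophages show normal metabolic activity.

Count escaping bacteria before assigning ranks. Gentamicin kills those that emerge alive, mimicking clearance even in metabolically normal cultures. At several time points, wash twice, incubate for about two hours without antibiotic, and plate each well's whole supernatant (S) and lysate (L). Report S/(S+L) beside the proportion of the starting count retained. An isolate with high release cannot be declared a poor survivor.

Extracellular division inflates S and can elude optical density. Test each isolate by plating macrophage-free supernatant at intervals, and shorten the incubation if counts climb.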